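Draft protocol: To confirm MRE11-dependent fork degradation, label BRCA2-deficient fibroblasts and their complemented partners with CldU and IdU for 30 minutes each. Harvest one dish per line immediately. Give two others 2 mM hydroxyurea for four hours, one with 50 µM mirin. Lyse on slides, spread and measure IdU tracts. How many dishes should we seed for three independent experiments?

Comments: The count depends on whether lost DNA means lost length. A tract keeps staining while either labelled strand remains, so one-strand resection, as suspected after RAD52 inhibition, calls for a duplicate set digested with S1 nuclease.

That concealment requires a survivor. BRCA2-deficient cells lose both nascent strands, so their tracts visibly shorten on ordinary spreads, and the draft can stand.

1. Seed six dishes per experiment, making 18 altogether.
2. Label, treat and spread as written.
3. Score dual-labelled fibres blind, looking for shortening in the deficient line that mirin and complementation each rescue.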